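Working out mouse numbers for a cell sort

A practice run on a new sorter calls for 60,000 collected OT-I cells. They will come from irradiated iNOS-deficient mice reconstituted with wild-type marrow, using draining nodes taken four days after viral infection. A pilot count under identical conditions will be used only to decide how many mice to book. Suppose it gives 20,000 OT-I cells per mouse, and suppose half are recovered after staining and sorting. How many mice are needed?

Start with what fills a node. The number of specific cells at harvest is

N = cells initially present + arrivals + cells added by division − departures − deaths.

The separate terms matter when N is used to infer proliferation. Irradiated iNOS-deficient hosts with wild-type marrow fail to trap lymphocytes and have far fewer specific cells on day 4 than control chimeras, although intact knockouts have roughly twice the wild-type number. A claim about expansion therefore requires checking swelling against each group's uninfected controls and checking the effect's direction against intact knockouts.

Here the count serves only to book mice. With recovery fraction f, each mouse supplies fN cells, and m mice supply mfN. Reaching a target T requires

m = T / (fN), rounded up.

Only the sum N appears, so the yield is identical whether recruitment or division set it. The raw count from matching chimeras is exactly the measure required.

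With the supposed values, m = 60,000 / (0.5 × 20,000) = 6. Book six mice for the sort.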